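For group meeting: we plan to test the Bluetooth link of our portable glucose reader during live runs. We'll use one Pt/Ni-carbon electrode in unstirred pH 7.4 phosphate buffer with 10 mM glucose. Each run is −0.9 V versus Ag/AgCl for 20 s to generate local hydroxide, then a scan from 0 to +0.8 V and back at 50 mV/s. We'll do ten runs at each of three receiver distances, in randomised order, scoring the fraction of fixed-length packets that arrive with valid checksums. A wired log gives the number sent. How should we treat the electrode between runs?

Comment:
Each run takes 20 s of cathodic treatment plus 32 s of scanning, so thirty runs put about 26 minutes of use on the electrode. Its response may well drift over that time. The nickel surface can change with cycling, oxidation products can adsorb on platinum, and in unstirred buffer the local pH and glucose need time to recover. Those changes would matter for calibration, but we are scoring whether packets arrive intact, so we need a route from the chemistry to the radio.

The most direct route is through the data themselves. A smaller oxidation current changes the numbers inside a packet, but its length stays fixed, and the checksum is calculated on whatever was measured. Bluetooth also whitens the payload, so even a flat trace should transmit much like a healthy one. If a run produced fewer packets, the wired log would still give us the right denominator.

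Power draw is another possibility, since the potentiostat and transmitter share a portable supply. A small electrode probably passes tens to hundreds of microamps, perhaps around a milliamp while evolving hydrogen, against several milliamps or more for a radio burst. Drift changes only part of that load, and across a few ohms of battery resistance it would shift the supply by millivolts at most. Hydrogen bubbles could make the trace noisy, but those fluctuations are far too slow to interfere at 2.4 GHz.

Nor will we exhaust the solution. Even 100 µA throughout every scan would oxidise only about half a micromole of glucose in total, against ten micromoles in each millilitre. Any slow change we have overlooked will be spread across the three distances by the randomised order, so it should not masquerade as an effect of range.

We will leave the electrode in the same buffer and run the series back to back, with no polishing, cleaning or added recovery period. We can be very confident that electrode condition will not affect the comparison.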